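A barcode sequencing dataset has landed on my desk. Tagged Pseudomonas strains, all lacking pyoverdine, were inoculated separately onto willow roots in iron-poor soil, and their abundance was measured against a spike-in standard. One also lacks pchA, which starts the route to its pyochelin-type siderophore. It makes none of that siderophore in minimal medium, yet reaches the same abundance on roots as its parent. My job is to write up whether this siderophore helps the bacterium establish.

I can only conclude that pchA is dispensable. It helps make salicylate, which later enzymes build into the siderophore, and plants and soil microbes make salicylate too. The mutant could be producing siderophore on roots, and deeper sequencing would never tell me.

I need an in-frame deletion of the downstream gene pchE in the same pyoverdine-negative parent. I'll compare all three strains in that soil, on separate plants so they can't share siderophore. I'll also grow them in low-iron medium with and without a noninhibitory dose of salicylate, including solvent and cell-free salicylate controls, and measure both growth and siderophore by LC-MS.

If only the pchE mutant establishes poorly, and salicylate restores production in the pchA mutant but not the pchE mutant, outside precursor probably masked a real contribution. Defects in both would suggest internal synthesis, and defects in neither would suggest the siderophore is dispensable here.

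This is untested in our soil, so I'll also complement pchE and assay roots for both compounds.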